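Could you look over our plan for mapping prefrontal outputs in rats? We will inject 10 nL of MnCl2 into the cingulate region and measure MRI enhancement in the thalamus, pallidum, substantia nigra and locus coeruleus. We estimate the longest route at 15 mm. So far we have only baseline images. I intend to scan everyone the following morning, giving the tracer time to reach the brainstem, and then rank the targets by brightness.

That ranking could make the locus coeruleus look barely connected when its signal has simply come and gone. At roughly 5 mm/h, your longest route takes about three hours. In mice, a small cortical deposit nearly empties within a day, and the locus coeruleus fades between 6 and 24 h. The nearer pallidum and nigra keep gaining, possibly through the striatum. A morning scan would favor those regions.

Start with a pilot, because the mouse evidence is limited and your animals are larger. Scan at 30 min and at about 3, 6, 12 and 24 h. Locate the dark injection core in the first image and follow the site to see whether it fades.

After alignment and normalization, calculate each region's enhancement as 100 × (S(t)/S(30 min) − 1), where S is mean intensity. Check beside the fourth ventricle for spillover. Provisionally expect direct targets to fade and those beyond a heavily loaded relay to gain.

Then keep both an early and a late session, and report each target at both times.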